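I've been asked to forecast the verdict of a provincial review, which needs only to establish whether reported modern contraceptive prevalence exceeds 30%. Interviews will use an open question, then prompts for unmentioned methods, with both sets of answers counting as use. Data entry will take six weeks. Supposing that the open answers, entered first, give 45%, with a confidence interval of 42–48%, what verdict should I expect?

I'd be forecasting from volunteered answers alone. Those can be incomplete, probably because people overlook or withhold some of what they do. Naming methods can double implant and injectable reports, with modern gains rivalling or exceeding traditional ones according to the coding. Results vary between studies, so anyone wanting the final percentage must check the prompted answers.

To overturn my forecast, though, the missing answers would have to pull prevalence below the threshold. They can only add methods, and a modern user who adds withdrawal still counts as a modern user. With the whole interval already above 30%, I'll forecast a pass from the open answers, without adjustment.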